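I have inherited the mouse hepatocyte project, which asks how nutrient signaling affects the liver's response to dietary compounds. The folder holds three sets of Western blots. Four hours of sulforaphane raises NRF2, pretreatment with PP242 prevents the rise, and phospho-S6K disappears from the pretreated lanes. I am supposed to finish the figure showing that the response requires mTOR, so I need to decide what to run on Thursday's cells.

Every lane linking mTOR to NRF2 depends on one compound. Losing phospho-S6K tells me that mTORC1 was inhibited, but not why NRF2 stayed low, and an off-target effect would repeat just as neatly. Nor can I argue from NRF2's short half-life. In HEK293T cells, PP242 can stop induction while Torin1, rapamycin and starvation spare it, which points to another target. That evidence is thin and labs disagree, so I must check in hepatocytes.

I will run vehicle and all four treatments, each with and without sulforaphane. Torin1, starting at 250 nM, matters most because it blocks the same active site with different chemistry, whereas rapamycin leaves much 4E-BP1 phosphorylation. I will titrate Torin1 and PP242 to equal suppression of phospho-S6K and phospho-4E-BP1. Then I will subtract unstimulated from stimulated NRF2, both normalized to loading, and test each treatment's increase against vehicle's.

If only PP242 blocks, my legend will say "probably off-target." If Torin1 also blocks, I will seek genetic confirmation. Translation experiments can wait until I know which.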